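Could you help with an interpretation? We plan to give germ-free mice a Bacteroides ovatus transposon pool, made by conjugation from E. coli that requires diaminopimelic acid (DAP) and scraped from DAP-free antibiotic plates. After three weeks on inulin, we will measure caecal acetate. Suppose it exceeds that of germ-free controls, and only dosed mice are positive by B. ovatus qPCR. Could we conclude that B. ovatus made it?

Your preparation involves two organisms, while your assay asks about one. Any helper that slips through selection can multiply in an unoccupied gut, and its activity gets credited to the species being counted.

The E. coli donor usually tolerates the antibiotic and can outlast DAP withdrawal, possibly by cross-feeding. It also makes acetate, so you could overstate the contribution of B. ovatus. Neither your qPCR nor the undosed controls would expose it.

You could therefore say only that acetate rose in "animals given the library", with donor carryover not excluded. To say more, plate the outgrown inoculum in air with and without DAP, and test caecal DNA by shotgun profiling or at least E. coli qPCR, including blanks and a donor-spiked control. If profiling finds only B. ovatus, report monocolonisation with your detection limit.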